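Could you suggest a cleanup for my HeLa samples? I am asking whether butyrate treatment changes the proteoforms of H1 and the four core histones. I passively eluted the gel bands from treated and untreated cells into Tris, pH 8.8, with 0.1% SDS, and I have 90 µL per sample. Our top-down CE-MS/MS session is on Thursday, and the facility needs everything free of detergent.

The standard choice, acetone precipitation, can erase H1 from the profile of alkaline SDS eluates and add +98 Da peaks that mimic modifications, even with a short, cold incubation.

Plan on trichloroacetic acid, which keeps H1 in a pellet you can redissolve. Add 30 µL of 100% (w/v) solution dropwise to each sample, making 25%. After half an hour on ice, centrifuge for 10 minutes at 10,000 × g and 4 °C. Reserve ice-cold acetone for two quick rinses of the acidic pellet, and evaporate it completely before adding basic buffer.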